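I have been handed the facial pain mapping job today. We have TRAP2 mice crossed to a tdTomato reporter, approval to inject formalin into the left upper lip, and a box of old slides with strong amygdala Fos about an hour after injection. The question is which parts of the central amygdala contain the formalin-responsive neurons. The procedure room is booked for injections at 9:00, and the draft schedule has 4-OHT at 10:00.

What else would I capture at 10:00? Each mouse will just have been scruffed and pricked, and the central amygdala responds to both. The resulting CreER lingers, and 4-OHT works for hours, so those cells could turn red for good. Saline mice would expose the problem without telling me which red cells to discount.

Even 11:00 is probably too soon. By five hours, saline labeling should be near baseline while formalin is still driving the amygdala. I will pencil in 14:00.

First I need five days of habituation, with single housing from three days before labeling through the day after. I cannot use general anesthesia for the lip injection, since it activates this very nucleus.

I will make the 4-OHT fresh, at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80, and inject 50 mg/kg intraperitoneally. That is 0.25 mL for a 25 g mouse. Switching to oil would mean rechecking the timing.

Five hours is not a proven optimum, and the amount of contamination at one hour is unknown. So I will begin with five groups: formalin and saline dosed at 11:00, both again at 14:00, and 4-OHT alone. I want the time at which saline sits near that last group and formalin stays well above it. I must resist picking whichever gives the most red cells.

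For counting, I will match rostrocaudal levels and keep sides and subdivisions apart, expecting the most label in the right capsular division. Each density gets divided by the same animal's primary visual cortex density, once I have checked that treatment does not shift that reference. Then I will test whether formalin exceeds saline, with each mouse counting once.

My write-up should say that this map favors neurons active during the transition to sensitization. If we later want the acute responders, I will need a shorter delay.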